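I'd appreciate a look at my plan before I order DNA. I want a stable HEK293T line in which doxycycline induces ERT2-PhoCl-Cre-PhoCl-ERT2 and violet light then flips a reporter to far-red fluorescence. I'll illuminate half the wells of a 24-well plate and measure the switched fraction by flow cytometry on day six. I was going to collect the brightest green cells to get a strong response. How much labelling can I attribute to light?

Your Cre has a cage on both termini. In stable, inducible HEK293T cells, that arrangement can photoconvert normally and produce no detectable recombination, so there may be nothing to attribute to light.

Order Cre-PhoCl-ERT2-ERT2 instead. Specify all of Cre, including its first 16 residues, with no N-terminal fusion, and a seven-residue glycine-serine linker between the ERT2 copies. Cleaving the single PhoCl detaches both anchors, and this layout does respond to light in your cell type.

Reverse your sorting gate as well. The new construct recombines somewhat in darkness, and among bright cells you should expect light to double the background at best. Collect dim green cells, and only then add the reporter. Try 2 and 10 nM doxycycline, bearing in mind that the light response drops along with the leak.

After roughly 24 hours of induction, feed with fresh medium. A usable exposure is three 30-second pulses of 405 nm light at 0.5 mW/mm², spaced by four hours. On day six, subtract the doxycycline-only fraction from the doubly treated fraction, and take the lowest dose that leaves enough switched cells.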